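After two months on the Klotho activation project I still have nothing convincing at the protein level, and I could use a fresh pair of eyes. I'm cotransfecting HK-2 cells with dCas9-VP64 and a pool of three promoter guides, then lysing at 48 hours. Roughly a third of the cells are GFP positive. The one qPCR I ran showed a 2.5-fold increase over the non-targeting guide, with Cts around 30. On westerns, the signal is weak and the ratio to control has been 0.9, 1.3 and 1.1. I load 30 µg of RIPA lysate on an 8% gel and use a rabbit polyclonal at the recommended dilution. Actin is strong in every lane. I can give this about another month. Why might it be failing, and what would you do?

Most likely, Klotho is still below your blot's detection limit. A Ct of 30 suggests little transcript, untransfected cells dilute the induction, and VP64 is a modest activator. The weak band may not even be Klotho.

This week, run kidney lysate or cells transfected with KL cDNA alongside, looking near 130 kDa. If that fails, change antibody, with KM2076 a well-established choice. Also repeat the qPCR in three transfections with no-RT controls.

Then switch to VPR or SAM, test the guides individually, sort GFP-positive cells and harvest at 72 to 96 hours. Blot the best condition, including concentrated serum-free medium because Klotho is shed.

If mRNA hasn't risen at least tenfold or so by week three, use cDNA expression for functional work, or report activation at the RNA level only.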